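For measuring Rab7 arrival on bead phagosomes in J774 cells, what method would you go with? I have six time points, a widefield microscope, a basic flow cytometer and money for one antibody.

I'd use widefield immunofluorescence, which shows Rab7 on individual phagosomes. Buy a rabbit monoclonal validated for mouse immunofluorescence, assuming you can borrow a secondary.

1. Spin 3 µm IgG-coated beads onto chilled cells on coverslips, about five per cell, then wash and warm.
2. Fix in 4% PFA at 5, 10, 20, 30, 45 and 60 minutes.
3. Label external beads before permeabilising, if you have a spare anti-IgG colour. Avoid rabbit IgG coating, which your Rab7 secondary would detect.
4. Stain in 0.1% saponin, including a secondary-only control.
5. Score rings blind on 100 internal beads per time point, in three experiments.

Whole-cell flow can't see recruitment. Flow on isolated phagosomes suits larger screens but needs optimising, while borrowed GFP-Rab7 is better for live timing.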